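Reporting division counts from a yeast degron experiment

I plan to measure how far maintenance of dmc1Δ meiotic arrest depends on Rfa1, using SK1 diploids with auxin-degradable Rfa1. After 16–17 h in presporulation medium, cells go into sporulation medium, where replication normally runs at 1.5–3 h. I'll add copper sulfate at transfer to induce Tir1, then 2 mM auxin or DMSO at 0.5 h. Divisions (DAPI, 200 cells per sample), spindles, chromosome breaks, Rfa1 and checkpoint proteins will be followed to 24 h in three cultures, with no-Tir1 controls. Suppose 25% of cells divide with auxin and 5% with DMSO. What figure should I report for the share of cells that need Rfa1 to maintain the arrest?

Subtraction gives 20 percentage points, but that measures maintenance only if cells establish arrest before losing Rfa1. Auxin at 0.5 h should deplete Rfa1 before or during replication at 1.5–3 h. Because RPA is essential for replication, most cells are likely to be affected.

Cells with failed replication make fewer Spo11 breaks and may never reach the dmc1Δ arrest. Some could divide because checkpoint signalling was never established, while others could remain undivided because their chromosomes are incompletely replicated. The 25% is therefore neither an upper nor a lower bound. DMSO and no-Tir1 controls replicate normally, so they cannot correct for this.

No figure for the share needing Rfa1 to maintain arrest can be reported from this design. The counts show only that 25% divided after early depletion, versus 5% with DMSO. To test maintenance, add copper at about 3.5 h and auxin at 4–5 h, once flow cytometry shows completed replication and breaks and phospho-Hop1 are present. The excess division over DMSO, with Rfa1 loss confirmed, would then estimate release from an established arrest.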